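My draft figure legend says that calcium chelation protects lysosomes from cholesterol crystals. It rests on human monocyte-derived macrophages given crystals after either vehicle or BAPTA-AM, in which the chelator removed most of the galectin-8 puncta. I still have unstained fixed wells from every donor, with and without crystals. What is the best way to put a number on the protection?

First establish whether there is any protection. Galectin-8 recruitment can need local Ca²⁺ leakage, so BAPTA-AM may have hidden continuing damage. This is unproven for crystals, so check by co-staining your remaining wells for galectin-3, whose recruitment withstands chelation.

Count galectin-3-positive compartments per cell independently of galectin-8, subtract each treatment's crystal-free mean, and compare treatments within donors. Present galectin-8 separately as a response. If galectin-3 holds or rises, drop the protection claim. Measure release of preloaded dextran if both fall, or to detect the small lesions that galectin-3 can miss.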